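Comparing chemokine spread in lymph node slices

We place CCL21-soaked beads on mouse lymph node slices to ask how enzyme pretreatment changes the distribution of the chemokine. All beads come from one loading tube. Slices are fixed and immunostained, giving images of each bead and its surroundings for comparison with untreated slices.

1. Fix groups in parallel at several times, initially one, two and four hours. A faint late gradient can conceal strong early spread.

2. Measure a thin band inside every bead's edge at a common, unsaturated exposure. This matters most, because tissue can deplete identically loaded beads unequally.

3. Measure tissue in 10 µm rings to 200 µm. Subtract corresponding blank-bead backgrounds from both measurements and use one shared scale, preserving differences in amount.

4. Calculate profile areas and slopes, choosing exponential or power-law decay by residuals, since the wrong model distorts slopes.

5. Compare beads first by two-way ANOVA with confidence intervals. Fitted intercepts only corroborate this, because they come from tissue.

6. Interpret gradients at times before bead signals diverge, and report depletion. Dividing by final bead signal ignores earlier release, and a depleted endpoint alone leaves source and tissue effects confounded.

7. Require matching successive profiles before claiming steady state, because amounts can fluctuate.

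These precautions rest on limited Fgf8 evidence, so establish the CCL21 window with a pilot.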